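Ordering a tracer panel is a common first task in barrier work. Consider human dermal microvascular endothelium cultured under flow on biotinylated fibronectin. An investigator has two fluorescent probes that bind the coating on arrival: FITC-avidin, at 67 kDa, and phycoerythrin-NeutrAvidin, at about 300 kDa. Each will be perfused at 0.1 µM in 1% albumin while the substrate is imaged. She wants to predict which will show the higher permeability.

Before ranking probes by size, ask whether they share a route. The ranking can fail when a panel includes polymer-coated streptavidin quantum dots, which appear to travel through cell bodies and can outpace much smaller proteins. Here both probes are proteins that pass through the junctions, where larger molecules are more strongly hindered. The ordinary size argument therefore applies. Predict that FITC-avidin will have the higher permeability, probably by a factor of a few, and use the ratio of the two measured values to assess junctional size selectivity.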